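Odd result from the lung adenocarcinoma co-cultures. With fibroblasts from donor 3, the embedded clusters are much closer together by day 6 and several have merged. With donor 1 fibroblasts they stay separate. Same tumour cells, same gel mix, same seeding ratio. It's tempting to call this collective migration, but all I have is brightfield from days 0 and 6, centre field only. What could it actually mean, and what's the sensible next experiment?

My best bet is that donor 3 fibroblasts contract the gel more strongly, drawing the clusters together passively. Two images of one field can't establish collective migration. I'd consider these explanations, in order:

- The gel has compacted, either overall or locally between clusters. Look for a smaller, thicker or detached gel and radial wrinkles. Donor 3 cells may pull harder or simply multiply faster.
- The clusters have grown until they touch. Their edges would get closer while their centres stayed put, which you can check in your existing images if you can match them.
- The clusters really are moving, perhaps along fibroblast tracks. They would then travel relative to the surrounding matrix, often with protrusions or strands.
- The fields aren't comparable, because the gel shifted or clusters settled into one plane.

If you still have the plate, photograph the whole gels now, then fix and stain for pan-cytokeratin, alpha-SMA and nuclei.

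Next, I'd repeat with 1 µm fluorescent beads in the gel and stably labelled tumour cells. Include each donor's co-culture, each donor's fibroblasts alone, tumour cells alone and cell-free gel, with at least three wells each and matched fibroblast passages. Take daily whole-well images, plus z-stacks at fixed central and peripheral positions, ideally every 30 to 60 minutes over days 2 to 6.

Clusters travelling with nearby beads indicate contraction. Connected cells advancing past those beads support collective migration, and you may well see both. Without time-lapse, daily bead images and gel outlines will still tell you a lot. Count fibroblasts at the end to separate number from contractility.

If contraction dominates, anchor the gel with a polydopamine coating or use fewer fibroblasts, and see whether merging persists. If your mix contains collagen I, whose fibres fibroblasts pull on, Matrigel alone may be more stable, but keep the beads in, since dropping collagen can also reduce real migration. I wouldn't rely on ROCK or myosin inhibitors to decide, since they affect migration too. Repeat in three independent preparations, and for now describe it as donor-dependent cluster convergence.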